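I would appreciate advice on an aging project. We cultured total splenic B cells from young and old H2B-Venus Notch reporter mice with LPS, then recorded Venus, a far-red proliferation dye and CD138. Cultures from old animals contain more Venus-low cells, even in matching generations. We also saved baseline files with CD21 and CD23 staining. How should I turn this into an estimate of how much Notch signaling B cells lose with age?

First find out whether age changed the mix of cells. Matching generations handles dilution, but within a generation, cells closer to becoming plasma cells are more often Venus-low. More differentiation alone could produce your result.

1. Apply identical CD138 bins within each dye peak, and compare Venus-low percentages between ages bin by bin, using mice as replicates. If the gap closes, differentiation state could account for it.
2. In the baseline files, compare subset proportions and inspect each subset's Venus histogram. Where there are two peaks, gate at the valley and report the dim percentage and bright median. Expect around half of marginal zone cells to be dim. Such cells keep high Hes1 and appear especially ready to differentiate.
3. Sort fresh bright and dim cells at both ages and measure Hes1 and Dtx1. Lower expression with age would support your interpretation, although these genes have other regulators.
4. Culture those fractions separately to see whether dim founders supply the excess.

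These patterns rest on correlations in one reporter line, so establish their size in each age group before attributing anything to Notch.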